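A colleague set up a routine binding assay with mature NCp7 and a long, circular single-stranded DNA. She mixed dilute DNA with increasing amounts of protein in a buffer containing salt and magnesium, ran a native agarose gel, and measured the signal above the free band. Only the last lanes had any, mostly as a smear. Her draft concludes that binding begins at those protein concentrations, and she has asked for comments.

The draft probably reports the onset of aggregation. Reopen the uncropped image and look ahead of the free band. NCp7 bridges segments of a loose single-stranded coil, and the shrinkage can outweigh the added mass and lost charge. Bound circles then run faster than free ones, so measuring only above the control misses them. Smears arise in a separate, slower step when the compact particles fuse.

Rescore faster bands as compacted complexes, discrete slower bands as probable coating, and smears or well signal as probable aggregates. Judge unchanged lanes against the whole series, and note any linear contaminant in the control.

If the bands are poorly separated, repeat with 1 ng/µL circles, about 3 µM nucleotide, in 100 mM NaCl and 1 mM magnesium at pH 7.4 for 30 minutes at 37 °C, and use a long gel. Expect the greatest mobility near one protein per 8–10 nucleotides, or 0.30–0.38 µM NCp7. Finally, prepare a smearing mixture with both partners diluted equally. The smear should give way to the fast band.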